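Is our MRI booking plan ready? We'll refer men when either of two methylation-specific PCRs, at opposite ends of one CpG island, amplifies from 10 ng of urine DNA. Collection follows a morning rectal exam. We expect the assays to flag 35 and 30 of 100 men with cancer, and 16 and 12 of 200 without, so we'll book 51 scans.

Your total assumes that two tests of a scarce target find the same people. When each needs different rare fragments, one can succeed where the other has nothing to copy. That is probably why assays on one island often flag different patients in urine, even after a rectal exam. Booking for the stronger assay alone will likely leave you short.

Start from independence, U = a + b − ab/N, where a and b are the positives among N men. Then keep about 70% of the gain over the larger count. That predicts about 49 men with cancer and, because false positives accumulate too, 24 without. Book roughly 73 scans, with room for the 82 that independence implies. The discount rests on thin evidence, so pilot both assays on real urine before fixing the contract.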